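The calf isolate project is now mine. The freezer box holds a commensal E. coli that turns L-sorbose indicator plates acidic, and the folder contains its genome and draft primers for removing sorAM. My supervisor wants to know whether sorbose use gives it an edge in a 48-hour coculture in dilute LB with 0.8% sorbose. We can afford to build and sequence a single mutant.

I need to redesign those primers to take out sorE in frame. Without sorAM, sorbose may still enter, probably through other phosphotransferase systems, and a tie in coculture would tell me little. Losing the reductase should stop the pathway whichever system brings the sugar in. SorD is a poorer bet because sorbitol metabolism offers a substitute.

This is not established across isolates, so I will watch washed cells on sorbose alone for 72 hours, next to parent and no-carbon tubes.

My next worry is that sorbose could actively hurt the mutant and flatter the parent. I will divide each strain's growth-curve area in sorbose broth by its area in plain broth. I want the mutant within replicate error of one, since higher suggests feeding and lower means inhibition. If it is lower, I will try less sorbose.

Once glucose growth and complementation check out, I can run cocultures with and without sorbose, dividing final by initial mutant-to-parent ratios. Any lingering inhibition means my write-up must credit both nutrition and sensitivity.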